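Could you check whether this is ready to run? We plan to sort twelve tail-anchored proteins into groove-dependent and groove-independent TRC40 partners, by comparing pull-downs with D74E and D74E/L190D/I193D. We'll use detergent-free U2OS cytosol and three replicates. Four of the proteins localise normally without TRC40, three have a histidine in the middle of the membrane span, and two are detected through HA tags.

Your second category rests entirely on one alteration having abolished a function. When some function survives, things that depend on it appear not to. Movement researchers face this when volunteers asked to reach without a strategy probably keep part of it, inflating what looks like automatic adaptation.

In your case, the altered groove may still take certain anchors, sending real groove clients into the wrong category. The three histidine proteins are the ones at risk. L190D/I193D retains or even enriches golgins with that feature, possibly because of its negative patch, though the evidence covers few proteins. Managing without TRC40 doesn't predict retention: Sec61β manages, yet needs the groove to be trapped.

Before starting, add a bait with the charge reversed, D74E/L190K/I193K. Blot, normalise to bait, and compare both mutants with D74E. Score proteins lost with aspartates as likely ordinary groove binders, and those lost only with lysines as probably charge-sensitive ones. Reserve "possibly groove-independent" for those retained by both.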